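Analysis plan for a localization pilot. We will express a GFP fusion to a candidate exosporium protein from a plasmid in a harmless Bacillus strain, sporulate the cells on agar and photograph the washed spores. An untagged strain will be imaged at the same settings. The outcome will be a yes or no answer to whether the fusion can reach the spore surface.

A spore lights up when its mother cell makes the fusion and deposits it there. With plasmid-borne exosporium fusions, some spores, often many, stay dark even when nearly all keep the resistance marker. Measuring proportions therefore calls for a single chromosomal copy and a direct count. Our outcome, however, is only whether the fusion can arrive, and labeled spores establish that however many neighbors are dark. We will use the plasmid, which is also brighter, and accept surface fluorescence clearly above the untagged control as a yes.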